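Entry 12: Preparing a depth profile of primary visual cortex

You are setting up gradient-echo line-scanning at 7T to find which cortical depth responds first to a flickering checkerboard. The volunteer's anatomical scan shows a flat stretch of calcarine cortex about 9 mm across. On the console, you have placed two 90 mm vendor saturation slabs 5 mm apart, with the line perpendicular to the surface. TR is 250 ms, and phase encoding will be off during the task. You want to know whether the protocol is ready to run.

Measure the line before running the task, because it may be much wider than 5 mm. A slab's transition width scales roughly with its thickness divided by the pulse's time-bandwidth product. Thick slabs therefore leave signal well inside their drawn edges, and without phase encoding all of it enters your depth profile.

Do not borrow another site's setting. Some systems give about 7–9 mm with a +4 mm gap, while others need overlapping slabs to get that narrow. The reasons are not established.

1. For thickness T and signed gap G, centre the slabs at ±(T + G)/2. Your present centres are at ±47.5 mm. A negative G means overlap.
2. Turn phase encoding on, keep the functional timing, and acquire an unsaturated reference.
3. Acquire saturated images starting at +5 or +6 mm and step G down. Continue into overlap only while enough centre signal remains.
4. At each setting, average about ten cross-line profiles. Measure the full width at half maximum (FWHM) and the centre signal relative to the reference.
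5. Calculate leakage as outside signal divided by total signal. Use both the FWHM and your intended width as boundaries, since the first flatters broad lines.
6. Fix the narrowest setting with adequate temporal SNR, and report its measured width.

Expect about 6–9 mm, which is acceptable if the cortex is flat and active across that width. Narrowing also saturates the line itself, so forcing it to 4 mm costs much of your signal.

If you need about 4 mm, program four Shinnar–Le Roux bands. Place two sharp ones 3 mm apart (15 mm thick, time-bandwidth product 19, 7.8 ms, 110°). Add two outer ones (120 mm, product 2.7, 3.8 ms, 120°), keeping their soft edges away from the line. Use root flipping to lower peak RF power, and stay near your current TR, since SAR becomes limiting around 200 ms.

Every session, check width, centring and residual fat on a saturated, phase-encoded image.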